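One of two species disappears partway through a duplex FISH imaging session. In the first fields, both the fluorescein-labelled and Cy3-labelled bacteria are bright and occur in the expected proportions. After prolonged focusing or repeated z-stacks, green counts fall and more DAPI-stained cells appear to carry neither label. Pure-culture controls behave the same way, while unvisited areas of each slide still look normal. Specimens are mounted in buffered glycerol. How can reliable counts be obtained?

The fluorescein is photobleaching, so switch to an antifade mountant and count from single images of fresh fields. It fades much faster than Cy3, leaving those cells visible only by DAPI.

Citifluor AF1, Vectashield or ProLong are all suitable. If you make your own, buffer it to about pH 8.5, because fluorescein dims at lower pH. Existing slides can usually be rinsed briefly in cold buffer and remounted, although bleached fields will not recover and their counts should be discarded.

Focus using phase contrast or Cy3, then capture green first and DAPI last. Use low illumination, fixed exposures and as few z-planes as possible, with the shutter closed between captures. Move in a set pattern, leaving a gap between fields, since the illuminated area can exceed the camera's view. To check the settings, image one pure-culture field repeatedly and confirm that the green fraction of DAPI cells holds well beyond your normal exposure.

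If you need repeated stacks, reorder the probe with Alexa Fluor 488 or ATTO 488, which are much more stable and use the same filters.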